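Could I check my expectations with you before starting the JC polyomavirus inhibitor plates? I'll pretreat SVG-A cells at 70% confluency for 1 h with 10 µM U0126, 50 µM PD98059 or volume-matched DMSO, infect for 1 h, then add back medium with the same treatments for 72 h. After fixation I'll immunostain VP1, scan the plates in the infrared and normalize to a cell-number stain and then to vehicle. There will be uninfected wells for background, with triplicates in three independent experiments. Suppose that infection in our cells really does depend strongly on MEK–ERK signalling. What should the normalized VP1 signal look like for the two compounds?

Let's trace what the signal depends on. Both compounds block MEK-driven ERK activation, and we have them present before infection and throughout the 72 hours. VP1 is a late protein, so blocking an earlier ERK-dependent step should leave fewer cells making it.

Could slower growth fool us? MEK inhibition may reduce cell numbers, but we divide by the cell stain, and cells starting at 70% confluency have limited room to diverge. It would take substantial cell loss to undermine that correction, and the stain would show it.

Could inhibition fade? PD98059 is less potent and less soluble than U0126, so its block may be less complete. Still, both doses are standard effective concentrations, and we add fresh compound after infection. Activity would have to disappear early to erase a strong dependence, which is unlikely.

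So we should see background-subtracted, cell-normalized VP1 fall well below the vehicle value of 1 with both compounds. As a rough expectation, it should drop by half or more, probably staying somewhat above uninfected background. U0126 may suppress it further, but we needn't see that ranking for the result to support a requirement for MEK–ERK signalling.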